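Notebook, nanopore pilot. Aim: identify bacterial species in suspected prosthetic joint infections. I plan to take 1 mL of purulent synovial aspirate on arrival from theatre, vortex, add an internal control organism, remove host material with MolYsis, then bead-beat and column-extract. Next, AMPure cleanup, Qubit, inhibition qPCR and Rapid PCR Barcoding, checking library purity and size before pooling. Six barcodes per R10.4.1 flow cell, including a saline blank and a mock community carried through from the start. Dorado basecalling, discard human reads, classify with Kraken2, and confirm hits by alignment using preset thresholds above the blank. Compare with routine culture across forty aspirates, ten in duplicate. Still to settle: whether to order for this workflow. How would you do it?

Pus contains so much neutrophil DNA that I expect host depletion to decide how useful the sequencing is. MolYsis lyses human cells and digests exposed DNA before the bacteria are broken open, so it sits in the right place. It also discards free bacterial DNA and may lose fragile or antibiotic-damaged organisms. Processing on arrival avoids freeze-thaw damage, the mock community can reveal gross selective loss, and the culture comparison measures how much the remaining losses matter.

Viscosity is my next concern. Hyaluronan, fibrin and released DNA could hinder pelleting or clog a column, and vortexing won't remove them. However, the nuclease treatment and washes should reduce the burden, and the internal organism enters early enough to flag poor recovery from each aspirate. Material carried into the eluate could inhibit enzymes or block pores, but column extraction, bead cleanup, inhibition testing and library checks all come before loading. I see no strong case for adding a pretreatment.

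Successful depletion may leave very little DNA, which makes a PCR-based library a sensible choice. Bead-beating shortens fragments and could reduce amplification yield, but it is needed for staphylococci and other tough organisms. The size check should expose excessive shearing, and species identification doesn't require very long reads.

False positives matter because Cutibacterium and coagulase-negative staphylococci are both contaminants and real prosthetic pathogens. The full-process blank, preset thresholds and alignment confirmation address reagent background and Kraken2 misassignment. Any leakage from the mock community should be recognizable by its composition. Two controls leave four clinical positions per flow cell, so fifty preparations need about thirteen runs, which affects cost but not validity.

I would order for this workflow and go ahead as planned. I am fairly confident it is a sound pilot, though less sure of its sensitivity in low-burden infections, which the culture comparison will help establish.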